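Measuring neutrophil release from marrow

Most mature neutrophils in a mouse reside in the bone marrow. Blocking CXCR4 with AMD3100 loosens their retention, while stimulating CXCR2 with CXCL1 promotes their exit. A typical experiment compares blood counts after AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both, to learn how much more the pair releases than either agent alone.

Although their complementary actions invite co-injection, these doses given together can kill mice rapidly, including wild-type controls. Administer AMD3100 first and CXCL1 20 minutes afterward, a sequence that has been tolerated. Never premix them or inject them in immediate succession.

The hazard is poorly documented and is not seen consistently between laboratories. It may not extend to lower doses or subcutaneous delivery. Verify the staggered schedule locally in a few animals, using the intended routes, agreed humane endpoints and continuous observation after CXCL1. Distress requires stopping to reconsider dose, route and interval.

Give comparison groups vehicle at matching times. Sample before dosing and hourly for three hours after the second injection. Report absolute neutrophil counts and each count divided by the animal's own baseline.

Either agent alone gives roughly eight times baseline. The staggered pair is approximately additive, giving 10 to 14 times baseline, so its samples initially need only about twofold more dilution. A successful combination leaves animals well, with counts above both single-agent groups.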